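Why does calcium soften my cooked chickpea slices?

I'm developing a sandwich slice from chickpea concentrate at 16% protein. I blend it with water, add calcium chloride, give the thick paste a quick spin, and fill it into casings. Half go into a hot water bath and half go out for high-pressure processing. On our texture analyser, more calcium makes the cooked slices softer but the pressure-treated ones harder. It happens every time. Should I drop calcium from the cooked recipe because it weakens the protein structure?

Cut the products open and measure their small-strain stiffness before you change the recipe. Calcium can make the raw paste a weak gel that grips bubbles through a quick spin. Cooking merges them into holes, whereas pressure makes them smaller. A sample with holes crushes easily even when the protein around them is sound, and it will do so just as repeatably.

Start with the raw pastes on a rheometer. If the loss modulus divided by the storage modulus, G″/G′, is below one, the paste may be holding air.

Next, test the finished products with a roughened plate to stop slipping. Run a strain sweep, stay within the linear range, and compare G′ at one frequency, say 1 rad/s. Holes usually matter less here than in a crushing test.

Compress equal-sized cores twice. Note hardness, and divide the second force area by the first for cohesiveness. Photograph a full cut face from each recipe too, since an electron microscope shows too small a patch.

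Now line up the results. If calcium lowers hardness and cohesiveness while G′ holds and the holes grow, suspect the holes. If G′ and hardness both drop in a solid-looking slice, your weaker structure is plausible. If both climb, that supports reinforcement.

If the holes differ, try degassing before gently folding in the calcium, and always remix gently after spinning. This fix is logical but unproven, so check that you get fewer holes and then see whether firmness returns. Coarse protein clumping could contribute as well, and chickpea may not behave exactly like other pulses.

Finally, calcium chloride lowers pH, so measure it and make a calcium-free batch at the same pH. Weigh any liquid in the casings, especially after pressure. Losing a mass fraction s can raise protein content from c to as much as c/(1 − s), which may firm the slice by itself.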